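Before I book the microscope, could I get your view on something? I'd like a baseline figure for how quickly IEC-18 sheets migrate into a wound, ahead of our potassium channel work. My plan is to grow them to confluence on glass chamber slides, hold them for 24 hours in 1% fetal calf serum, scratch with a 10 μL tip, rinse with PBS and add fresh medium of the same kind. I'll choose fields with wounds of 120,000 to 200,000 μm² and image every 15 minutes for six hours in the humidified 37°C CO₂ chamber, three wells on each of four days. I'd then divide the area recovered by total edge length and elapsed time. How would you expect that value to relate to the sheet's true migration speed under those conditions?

Your readout responds to glass becoming covered by cells, so the question is what could cover it besides migration. Division is the obvious candidate, but you have a confluent, contact-inhibited line that has spent a day in 1% serum, and you replace the medium without raising the serum. Cells prompted to re-enter the cycle by wounding would need well over six hours to reach mitosis. If migration stopped altogether, the few divisions already under way would leave the edges almost stationary, since dividing does not itself add much area. I wouldn't add mitomycin for this.

The edge could also recoil just after scratching, or cells could flatten into the gap before the rows behind them move. This may shift the first few frames, but spreading is part of how an epithelial sheet advances, and your 15-minute sampling will show any initial lag or burst. It should be a modest part of six hours of movement.

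I would expect your value to be a good estimate of the sheet's true mean edge speed under those conditions. Area divided by the combined length of both edges and by time gives μm per hour for each advancing front, with no further halving, and it is largely independent of starting wound size. Use the overall length of each edge rather than tracing every ruffle, and if a wound closes early, use only the frames before contact. I'd go ahead and book the microscope.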